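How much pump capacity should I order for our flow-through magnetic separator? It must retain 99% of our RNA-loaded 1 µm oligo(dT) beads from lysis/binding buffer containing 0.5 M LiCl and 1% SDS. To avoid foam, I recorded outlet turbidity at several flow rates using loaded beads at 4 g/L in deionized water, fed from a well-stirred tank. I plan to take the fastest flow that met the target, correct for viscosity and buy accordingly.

Repeat the runs in process buffer before ordering, because your water curves may overstate the usable flow. Loaded beads can clump to around 6 µm within minutes at that concentration, even in a well-stirred tank. In your SDS buffer they stay at about 1.1 µm, despite all the salt.

Magnetic force grows with the amount of magnetic material, while drag grows roughly with diameter, so clumps are easier to catch. They also give less turbidity for the same mass. A viscosity correction fixes neither error.

Disperse the feed in process buffer before each run. A starting point is one minute of probe sonication at about 50 kW/m³ per 0.4 L portion, followed by a binding capacity check. Confirm single beads microscopically, calibrate turbidity with that suspension, and size the feed at the start and every five minutes. Sonicate again if it drifts. Choose the pump from the highest flow that retains 99% under those conditions.

These sizes rest on one bead type with purified RNA, so verify the chosen flow with real lysate too.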